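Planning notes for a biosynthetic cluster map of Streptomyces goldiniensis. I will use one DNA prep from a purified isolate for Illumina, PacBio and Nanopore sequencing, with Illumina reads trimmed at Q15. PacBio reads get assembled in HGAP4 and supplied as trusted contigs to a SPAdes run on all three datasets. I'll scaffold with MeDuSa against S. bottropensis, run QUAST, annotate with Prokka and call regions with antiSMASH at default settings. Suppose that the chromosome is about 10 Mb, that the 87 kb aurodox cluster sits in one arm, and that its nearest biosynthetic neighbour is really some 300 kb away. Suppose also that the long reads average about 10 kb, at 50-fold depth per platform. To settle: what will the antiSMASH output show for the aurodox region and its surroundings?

antiSMASH finds core biosynthetic genes, extends each hit by a fixed flank, roughly 20 kb for the large PKS and NRPS classes, and merges any that overlap. A neighbour 300 kb away is far beyond that reach, so the output depends mainly on whether the assembly preserves the true spacing.

The step that could change the spacing is MeDuSa. Streptomyces arms are poorly conserved between species, and ordering contigs against S. bottropensis could put unrelated pieces side by side with only a short run of Ns between them. antiSMASH could then report two distant clusters as one. However, MeDuSa joins existing contigs without rearranging their interiors. A false merger would need one contig to end within a few tens of kilobases of the aurodox genes and to be joined to another with a cluster close to its own end.

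That is unlikely with these data. Reads averaging 10 kb, at about 100-fold combined depth, should span the rRNA operons, insertion sequences and similar stretches within PKS modules. I expect a few large contigs, with any breaks mostly at very long repeats such as the terminal inverted repeats. The cluster and its flanks should therefore be contiguous before scaffolding. Long-read consensus supported by Illumina data should also be accurate enough for Prokka to call the core genes.

The output should show aurodox as one complete hybrid PKS/NRPS region in the chromosome arm, roughly 100–130 kb long because the automatic boundaries include some flanking genes. If the known-cluster comparison is run, it should match the aurodox and kirromycin family. The nearest neighbour will appear as a separately numbered region, with roughly 260–300 kb of unassigned sequence between the two.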